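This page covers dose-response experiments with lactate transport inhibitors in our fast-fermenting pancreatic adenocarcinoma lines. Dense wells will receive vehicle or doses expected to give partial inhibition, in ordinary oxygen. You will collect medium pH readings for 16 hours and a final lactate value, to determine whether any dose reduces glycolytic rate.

1. Calculate output over the whole run, because a transport dose-response cannot stand in for it. Buffer with just 2 mM each of HEPES and MES, total the pH changes times buffering capacity, and confirm with lactate. Expect little change, possibly because retained lactate restores efflux. Test every line, as laboratories' findings are mixed.

2. Measure permeability, because flat output cannot show whether the drug acted. Give pH-dye-loaded cells 30 mM lactate for five minutes, then remove it in 25 milliseconds, with drug always present. Multiply the initial alkalinisation rate by intrinsic buffering capacity and divide by internal [H⁺] × [lactate]. Estimate that lactate as 30 mM × 10^(intracellular pH − loading pH).

3. Repeat this at 16 hours, because cells can upregulate another transporter isoform.

4. Read intracellular pH at each dose, because acidification slows glycolysis. Wherever output drops, also check cell number and L-lactate tolerance at matched pH.

5. Classify each dose. Flux tracking permeability proportionally at constant intracellular pH supports export limitation. Record unchanged output with low permeability as transport inhibition alone.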